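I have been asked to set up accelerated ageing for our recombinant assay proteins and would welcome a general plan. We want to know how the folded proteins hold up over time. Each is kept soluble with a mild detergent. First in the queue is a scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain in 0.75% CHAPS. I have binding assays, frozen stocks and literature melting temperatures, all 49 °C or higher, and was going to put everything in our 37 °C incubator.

Give each protein a temperature based on its melting curve in its own formulation. Your first shows why: it melts near 49 °C without detergent, yet near 37 °C in 0.75% CHAPS. Your incubator would unfold about half of it at the outset. It belongs near 25 °C.

That apparent 12 °C detergent effect may partly reflect other buffer differences. Findings for other proteins are mixed, and some become more stable, so no standard allowance will work. For every formulation:

1. Follow tryptophan fluorescence between 20 and 95 °C, including a detergent-free control.

2. Locate the first transition in barycentric mean wavelength. Record its onset and its steepest point, which is the melting temperature.

3. Age the protein 10–12 °C under that melting temperature, going cooler if needed to stay below the onset.

4. Assay binding at 0, 1, 3 and 7 days against a −70 °C reference. Treat early losses as a sign of too much heat.

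Neither preserved binding nor a clear solution proves that a sample stayed folded. Proteins can refold as they cool, and aggregation can lag weeks behind damage.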